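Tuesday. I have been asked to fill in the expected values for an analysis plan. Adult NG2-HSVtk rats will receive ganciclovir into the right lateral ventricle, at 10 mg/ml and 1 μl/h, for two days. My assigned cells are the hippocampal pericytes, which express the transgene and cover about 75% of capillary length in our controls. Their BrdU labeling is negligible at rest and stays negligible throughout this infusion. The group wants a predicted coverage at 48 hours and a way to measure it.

My instinct is to predict almost no change, since ganciclovir mainly kills cells that are copying their DNA. Is there any reason to distrust that here?

It would be badly wrong for the NG2 glia in these same sections. They seldom divide at rest either, but they divide when neighbors die, which probably keeps feeding new cells to the drug. For them I would predict more than 99% loss by day two.

That process needs survivors to enter the cell cycle during treatment. Our pericytes stay essentially BrdU-negative throughout the infusion, so they are not being recruited. Expressing the transgene is not enough to make them vulnerable, and I can keep the simple prediction.

First, I will record the dose as 10 mg/ml × 1 μl/h × 24, which is 240 μg per day.

Second, I will multiply control coverage by a retained fraction of about 1 and enter roughly 75% in the plan.

Third, I will stain for PDGFRβ and an endothelial marker, then divide pericyte-covered capillary length by total capillary length. NG2 alone would be a poor choice with so much glial debris around.

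Fourth, I will score left and right hippocampi separately, blind to group, alongside vehicle controls and drug-treated wild types.

Fifth, I will count cells positive for both NG2 and Olig2 in adjacent sections. Their disappearance would show that the drug arrived, so unchanged coverage could not be blamed on a blocked pump.

Finally, I will check blood-brain barrier leakage, because intact coverage does not guarantee intact function in inflamed tissue.

Labs have had mixed results with this model, so I will keep BrdU in the protocol and confirm that this cohort's pericytes stay quiet too. My prediction covers only these 48 hours.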